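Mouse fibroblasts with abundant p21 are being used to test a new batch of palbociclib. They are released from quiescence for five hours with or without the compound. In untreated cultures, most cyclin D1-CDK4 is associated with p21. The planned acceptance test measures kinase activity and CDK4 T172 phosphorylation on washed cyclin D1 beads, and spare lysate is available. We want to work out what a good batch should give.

Let B and F be the amounts of phosphorylated, cyclin D1-bound CDK4 with and without p21. Cyclin D1 beads collect B + F, whereas p21 beads collect B, plus other p21 complexes. Palbociclib apparently lowers B while raising F, so the sum can hold, however dominant B was initially. Washing should remove the drug, so activity can hold too. A good batch could therefore fail this test. Judge it by lysate phospho-pRb divided by total pRb, and assay both precipitates separately. This model is inferred from one human line, so check it in your fibroblasts.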